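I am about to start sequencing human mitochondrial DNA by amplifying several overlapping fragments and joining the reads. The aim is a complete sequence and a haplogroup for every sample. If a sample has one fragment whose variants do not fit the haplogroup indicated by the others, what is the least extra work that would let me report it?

Run two amplifications from the stock DNA, with a blank. Sequence the full misfit fragment and one segment from the others that carries haplogroup markers. Usually the misfit is wrong and can simply be replaced. Yet it can also be the sole fragment from the correct sample, in which case it reproduces even though the rest of the assembly is someone else's. Repeating it alone would give you false confidence. If the fresh sequence disagrees with the majority fragments, resequence the whole genome before you report a haplogroup.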